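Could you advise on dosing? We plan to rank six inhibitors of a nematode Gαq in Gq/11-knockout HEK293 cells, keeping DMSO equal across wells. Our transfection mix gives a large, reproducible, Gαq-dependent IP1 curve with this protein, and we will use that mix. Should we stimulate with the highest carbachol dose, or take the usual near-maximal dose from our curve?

Solvent effects are the common worry, but your matched DMSO covers them.

Moving an assay to a new target can hide a response that falls short of detection, much as some neurons seem to ignore a guidance protein until given fivefold more. Nematode Gαq can be silent where mouse Gαq works, even with either RIC-8A or extra M3 receptor. Newcomers should supply both together and, since labs disagree, check what is needed.

That problem requires a signal below threshold, and your own protein's curve is well above it. Keep the mix unchanged and take the usual dose, one giving about 80% of your peak response. Titrate each inhibitor there, and compare stimulated minus unstimulated IP1 with the DMSO wells.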